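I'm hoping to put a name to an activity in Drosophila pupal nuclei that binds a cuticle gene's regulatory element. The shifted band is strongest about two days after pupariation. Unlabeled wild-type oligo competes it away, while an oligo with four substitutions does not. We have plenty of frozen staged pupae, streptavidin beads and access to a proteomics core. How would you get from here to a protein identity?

Use two binding rounds, swapping bead types between them. With a single wild-type versus mutant comparison, sticky proteins can swamp the list, and enough factor can cling to the control to get it wrongly excluded.

1. Extract your two-day pupae and prefractionate, because excess nonspecific binders can block capture. Adjust the active pool to gel-shift salt. Titrate poly(dI-dC) around 15 µg/mL, using less for purer material.
2. Make two portions of wild-type beads and two of mutant beads, all carrying equal amounts of DNA. Divide the pool evenly.
3. Mix the experimental half with mutant beads and the control half with wild-type beads for roughly an hour in the cold. **Save both supernatants.** Both are now precleared, and the control should have little factor left to contribute.
4. Check them by gel shift. The experimental half should stay active and the control should be nearly blank. If the control remains active, add more beads or repeat the round in both halves.
5. **Move the experimental supernatant to fresh wild-type beads and the control supernatant to fresh mutant beads.** Incubate again.
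6. Wash these beads alike and elute with increasing salt. You may need 1 M KCl. Only the wild-type series should contain activity. Send its active fraction and the corresponding control to the core.
7. Expect a long list even now. Prioritize wild-type-enriched proteins with the most spectra and distinct peptides.
8. Translate the leaders in vitro and assay them alone and mixed, since a subunit may be inactive alone and lack a recognizable DNA-binding domain. Look for the native shift and competition pattern, then check that antibodies supershift the pupal complex.

Support for this approach is thin, so let your gel shifts decide whether to continue. It won't suit a factor that mutant beads substantially deplete or that cannot survive both incubations.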